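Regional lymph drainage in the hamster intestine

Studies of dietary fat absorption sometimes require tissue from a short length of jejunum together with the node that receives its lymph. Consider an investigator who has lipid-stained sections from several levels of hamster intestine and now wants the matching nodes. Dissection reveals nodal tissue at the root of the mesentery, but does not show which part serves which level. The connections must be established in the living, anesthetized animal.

A useful tracer must enter lymphatics quickly while remaining confined in the gut wall. In mice, black Chinese calligraphy ink, such as AMI, does both and marks the node within seconds. Other carbon preparations cannot be assumed equivalent: India ink and graphite leave a deposit with no visible drainage. Evans blue and Chicago blue at 2% have the opposite fault, spreading widely enough to exaggerate a segment's drainage.

These observations are qualitative and cover one brand of each ink in mice, so hamster work begins with an ileal pilot. Use the ink as supplied, and require a compact deposit with a darkened lymphatic and node within a minute.

For mapping, expose the nodes and begin filming. Introduce a 29G needle horizontally, bevel up, and inject the mouse volume of 10 µl as a starting dose. A small subserosal pocket confirms placement. Trace the vessel to its node and photograph at one minute. When well-formed pockets fail to drain, replace the ink before concluding that the species differs in anatomy.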